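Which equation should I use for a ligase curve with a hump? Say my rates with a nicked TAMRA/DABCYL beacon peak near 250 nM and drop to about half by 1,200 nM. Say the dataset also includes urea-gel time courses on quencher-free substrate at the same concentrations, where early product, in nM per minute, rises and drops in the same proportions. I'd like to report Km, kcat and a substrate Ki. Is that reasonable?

A beacon's apparent rate can fall at high substrate while ligation of the same sequence without the beacon's labels carries on undiminished. That can happen from somewhere around 300 nM, along with lagging traces, and a Ki fitted to such a decline is misleading.

Your gel rates fall too, however. They come from quencher-free DNA, and they are amounts of product per minute, so you aren't just seeing the drop in fraction ligated that accompanies ordinary saturation. Substrate inhibition is a reasonable reading.

Keep the whole concentration series and use nonlinear regression to fit:

v = Vmax[S]/(Km + [S] + [S]²/Ki)

Enter v in nM per second and [S] in nM. Then divide Vmax by the enzyme concentration in nM to get kcat per second. The points beyond the peak carry most of the information about Ki, so trimming them would discard what you want to measure. Report all three constants with their confidence intervals, and plot the gel rates beside the fitted curve.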